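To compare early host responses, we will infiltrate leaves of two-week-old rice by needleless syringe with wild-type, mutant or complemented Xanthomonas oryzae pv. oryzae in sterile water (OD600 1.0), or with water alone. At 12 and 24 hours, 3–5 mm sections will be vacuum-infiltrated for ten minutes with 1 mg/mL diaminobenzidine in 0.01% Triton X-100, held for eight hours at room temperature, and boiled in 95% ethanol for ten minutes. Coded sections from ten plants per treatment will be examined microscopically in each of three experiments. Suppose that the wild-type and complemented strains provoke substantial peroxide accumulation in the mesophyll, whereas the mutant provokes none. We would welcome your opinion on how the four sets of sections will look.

Diaminobenzidine forms an insoluble brown polymer where hydrogen peroxide and tissue peroxidases meet. The polymer survives boiling ethanol while chlorophyll is removed, so the final image records peroxide available during the eight-hour incubation, whatever provoked it.

Injury is therefore the first concern. Pressing a syringe against a rice leaf bruises it, and cutting produces a fresh oxidative burst just as the stain arrives. To spoil the comparison, however, this response would have to brown most of each section as strongly as the bacteria do. Wound staining is usually concentrated within a few cell layers of the damage, roughly a fraction of a millimetre, leaving most of a 3–5 mm section readable. Brief vacuum treatment should add little. The water and mutant sections also receive identical handling, so injury would reveal itself in them and could not produce a pattern confined to the other two strains.

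The opposite concern is that the waxy leaf might exclude the reagent and hide a real response. Short sections with two open ends, surfactant, vacuum and eight hours of incubation should give adequate access to the mesophyll. Some unevenness is likely, but hardly enough to conceal substantial accumulation.

Wild-type and complemented sections should thus show similar, clear reddish-brown deposits, patchy or confluent, in the infiltrated mesophyll against a pale, cleared background. These should appear at both sampling times if the response is under way by 12 hours, although the supposition does not establish which time will be darker. Mutant sections should resemble the water controls, with colourless to straw-coloured mesophyll. All four sets may show narrow brown cut margins, a mark where the syringe pressed and some staining of veins, where lignification supplies peroxide. Scoring the interior mesophyll away from those features should separate the two stained sets from the two unstained sets clearly.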